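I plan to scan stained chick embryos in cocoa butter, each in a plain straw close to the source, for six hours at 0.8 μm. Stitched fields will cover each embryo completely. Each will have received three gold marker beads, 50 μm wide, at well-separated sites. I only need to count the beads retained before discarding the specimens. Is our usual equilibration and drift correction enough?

Soft material held near a heat source for hours can change shape in ways that alignment won't repair. Your embryos fit that description, and their thinnest layers may well blur or sag, probably from radiant heat. People who need to resolve those layers wrap the straw in reflective Mylar for that reason.

For this to mislead you, though, it would have to change a bead count. Each bead spans about sixty voxels and absorbs far more strongly than tissue. A sagging membrane cannot erase one, create one or carry it out of an embedded specimen, and you are keeping nothing for later anatomy. Go ahead with plain straws, equilibrate and correct drift as usual, and count the beads.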